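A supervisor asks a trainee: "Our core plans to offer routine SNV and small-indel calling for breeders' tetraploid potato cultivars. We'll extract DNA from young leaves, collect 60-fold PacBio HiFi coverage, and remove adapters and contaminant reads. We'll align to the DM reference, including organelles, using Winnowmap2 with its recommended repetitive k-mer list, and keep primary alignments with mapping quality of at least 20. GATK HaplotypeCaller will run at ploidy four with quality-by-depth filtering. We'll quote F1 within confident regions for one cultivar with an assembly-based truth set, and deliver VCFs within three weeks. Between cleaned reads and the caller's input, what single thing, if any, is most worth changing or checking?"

I need the caller's input to represent four haplotypes at each locus in roughly equal proportions. Sixty-fold coverage gives about fifteen reads per haplotype, ample for detecting most simplex alleles, although dosage will sometimes be uncertain. Including organelles gives their abundant reads somewhere proper to align, and Winnowmap2 with its k-mer list is a reasonable way to handle repeats. Long, accurate reads should usually clear a mapping quality of 20 in unique sequence, so I see little gain in adjusting that threshold.

I am less sure that a confidently placed read belongs where it lands. Mapping quality compares the locations available in the reference, and DM represents one haplotype of a crop rich in structural and copy-number variation. If a cultivar carries a duplicated segment that DM lacks, its reads can align to the sole related copy with high mapping quality. One extra copy adds fifteen reads to sixty, so its differences appear at 20% allele frequency, close to the 25% of a real simplex variant. Quality-by-depth filtering will hardly separate them. Conversely, reads from a rearranged haplotype may align in pieces, and keeping only the primary piece can remove real alleles.

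Would the F1 expose this? It would within the confident regions, but those generally require clean alignment of the assembly to DM, which tends to exclude the very loci at issue. I could therefore quote an excellent score while delivering wrong genotypes in resistance-gene clusters that breeders care about. I cannot tell the extent from the plan, but the truth cultivar's assembly, provided it is haplotype-resolved, lets me measure it without further sequencing.

The risk I would check is that the filtered alignments misrepresent the four haplotypes. I would assign that cultivar's reads to their origins in its own assembly, then count missing haplotypes and extra copies in each DM window, including outside the confident regions. That result should set the callable regions for the service before launch.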